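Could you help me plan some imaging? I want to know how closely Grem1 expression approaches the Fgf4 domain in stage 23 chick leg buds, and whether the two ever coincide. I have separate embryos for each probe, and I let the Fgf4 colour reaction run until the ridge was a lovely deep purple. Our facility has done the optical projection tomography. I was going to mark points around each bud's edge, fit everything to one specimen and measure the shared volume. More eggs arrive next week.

Use those eggs to repeat Fgf4 with fluorescent detection, as this will matter most. Deep purple precipitate blocks the autofluorescence that outlines the ridge, where you need landmarks. You might imagine that marking beneath an invisible ridge would lift its signal outward and open a gap. Expect the reverse: Fgf4 will spread into mapped mesenchyme, where it can falsely overlap Grem1.

1. Detect Fgf4 with a peroxidase-linked antibody and fluorescent tyramide. Keep glutaraldehyde out of these embryos to limit background.
2. Scan Grem1 embryos developed for different times. Pick a time that shows the pattern without making holes in the anatomy.
3. Prepare an unstained stage 23 reference in 4% paraformaldehyde with 0.2% glutaraldehyde, which brightens its autofluorescence.
4. Mark the ridge, the junction with the flank and proportional positions along the axes. Fit a thin-plate spline to the anatomy, inspect the match, and only then carry the signal through the same warp.
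5. Map about four or more buds per gene. Use the median at each voxel for a conservative domain. The mean shows more of the fringe but favours dark specimens. Neither cancels an error common to all the buds.
6. Process a known ridge-only marker and an adjoining mesenchyme-only marker in the same way. Their overlap indicates your error, and any similar depth of Fgf4 and Grem1 overlap is unresolved.
7. Settle the boundary itself by double labelling one bud and sectioning it. Even fluorescent maps cannot reliably tell touching layers apart.

Do not skip step 6, because the benefit of tyramide rests on slight, qualitative evidence. Your existing scans remain useful for broad position, provided you flag overlap under the ridge as probably artefactual. Also, purple intensity understates high expression, so describe gradients within a bud and avoid comparing absolute levels between buds.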